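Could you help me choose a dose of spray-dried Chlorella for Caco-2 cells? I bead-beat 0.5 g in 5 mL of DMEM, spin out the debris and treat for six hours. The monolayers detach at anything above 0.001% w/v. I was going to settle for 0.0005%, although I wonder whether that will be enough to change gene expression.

Wash the powder before you break the cells. Much of that toxicity may be removable material, possibly dried growth-medium salts, which spinning a lysate leaves in solution. Gently suspend your 0.5 g in 5 mL of DMEM, pellet at the lowest speed that works and remove the liquid. Do this twice, then restore to 5 mL and bead-beat cold. Titrate old and new extracts together for six hours, since tolerance could rise anywhere from slightly to orders of magnitude. Check that protein and pigment stayed with the extract, then use half the new limit.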